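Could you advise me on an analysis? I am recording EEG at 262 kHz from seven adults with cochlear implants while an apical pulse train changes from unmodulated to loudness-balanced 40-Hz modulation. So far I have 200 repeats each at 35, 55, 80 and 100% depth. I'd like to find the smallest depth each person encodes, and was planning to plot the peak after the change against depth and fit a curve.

That peak usually vanishes below full depth even when modulation remains encoded, so your fit would yield inflated or indeterminate thresholds. Test the 40-Hz steady-state response in those trials' modulated portions instead.

First exclude implant artifact. Interpolate over each pulse before filtering, using the opposite mastoid against Cz. Add full-depth recordings at 34, 37, 40 and 43 Hz. Unwrapped phase lag should climb about 11–18 degrees per hertz, indicating a neural delay of 30–50 ms. A flat slope makes that person unmeasurable.

Then apply Hotelling's T² to the 40-Hz Fourier coefficients. The shallowest significant depth is an upper bound on encoding threshold.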